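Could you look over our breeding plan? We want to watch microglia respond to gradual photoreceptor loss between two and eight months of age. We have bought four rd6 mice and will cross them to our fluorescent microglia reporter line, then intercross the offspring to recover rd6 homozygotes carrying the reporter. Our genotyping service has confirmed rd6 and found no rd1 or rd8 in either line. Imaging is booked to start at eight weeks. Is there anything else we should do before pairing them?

Yes. Test the founders of both lines for *Pde6b* rd10, and start imaging earlier.

Commercial rd6 stock can contain this allele. It sits in exon 13, so an exon 7 assay for rd1 calls the mice wild-type. Your first cross could conceal it, and your intercross could bring two carriers together. On average, a quarter of that pair's pups would be homozygous. In rd6 mice, this removes the outer nuclear layer by six weeks, so you would be watching microglia in the aftermath of rapid degeneration.

1. Amplify exon 13 separately from every founder and Sanger sequence c.1678C>T (p.R560C). Reading the coding strand, a single C peak is wild-type, superimposed C and T peaks indicate a carrier, and a single T indicates a homozygote. This step matters most.
2. Pair only animals that are wild-type for rd10, rd1 and rd8. Replace any carrier, or mate it to a noncarrier and keep offspring that test clear. Then select your rd6 homozygotes with the reporter.
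3. Freeze DNA from the founders, and put every future import through all four tests.
4. Examine the first rd6 homozygous litters by OCT at four and six weeks. Their outer nuclear layer should still be visible. Severe thinning or detachment in a subset points to a second mutation, possibly one outside your panel. Keep checking later generations, since carriers may take time to meet.
5. If such pups remain unexplained, sequence affected and unaffected relatives' genomes at about 30-fold coverage. For an affected-by-unaffected mating with mixed offspring, filter for variants homozygous in affected and heterozygous in unaffected mice. Also filter for those heterozygous in affected and absent in unaffected mice. Examine coding variants first, and confirm them in additional animals.

The finding rests on a single colony, and its frequency and origin are unknown. One extra amplicon per founder will settle the matter for yours.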